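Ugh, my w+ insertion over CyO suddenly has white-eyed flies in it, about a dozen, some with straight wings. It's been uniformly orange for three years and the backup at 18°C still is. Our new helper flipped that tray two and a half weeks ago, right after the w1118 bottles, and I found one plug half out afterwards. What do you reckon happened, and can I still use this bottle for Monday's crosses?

Almost certainly some w1118 flies got in, either during the flip or past the loose plug. I wouldn't use that bottle for Monday's crosses.

One already-mated w1118 female would explain it. Her offspring would be white-eyed and straight-winged, and two and a half weeks is enough for them to emerge at room temperature or 25°C. Strays mating with your stock would also give white-eyed Curly flies, which carry CyO without the insertion. A dozen appearing together after three stable years, just after that flip, makes loss or silencing of the insertion very unlikely.

Picking out the orange flies won't reliably clean it up. Some may carry the insertion over a w1118 chromosome, and any female that isn't a virgin may have mated with a contaminant. Even orange Curly flies could have a mixed background once a second generation emerges.

Use the 18°C backup instead. Check that it has only the expected eye and wing classes, tip the adults onto fresh food at 25°C to expand it, and keep a copy at 18°C. If you need males on Monday, take them straight from the backup. If you need virgins, clear the old backup vial and start collecting now, at least every 16 hours at 18°C or every 8 hours at 25°C. Curly can be harder to score in flies raised cool, so look carefully. If there aren't enough, set up fewer crosses or wait for the new generation, which takes about ten days at 25°C.

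Discard the contaminated bottle once the replacement has larvae. Should the backup fail, cross single orange Curly males to virgins from a white-eyed balancer stock, rebuild separate lines and confirm the insertion by PCR.

Check the rest of that tray now and again next generation, bearing in mind that w1118 contamination can be invisible in white-eyed stocks. It's also worth showing your helper how to seat plugs firmly and clear loose flies between stocks.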